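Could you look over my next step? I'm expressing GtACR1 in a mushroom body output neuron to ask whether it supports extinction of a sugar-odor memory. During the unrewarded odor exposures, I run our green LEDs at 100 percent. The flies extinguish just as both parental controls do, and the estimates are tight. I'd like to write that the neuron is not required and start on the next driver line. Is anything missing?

Hold off on "not required." Silencing can alter learning under dim light yet show nothing at full output, however tight your estimates. This is documented for very few cell types, so check yours directly.

Rerun extinction at 1, 5, 20 and 100 percent, keeping light confined to the unrewarded exposures. Include both parental controls at every setting, and estimate each difference with a confidence interval. An effect that replicates only in dim light still supports a contribution under those conditions. For now, write, "No effect was detected at this irradiance, and a contribution remains possible."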